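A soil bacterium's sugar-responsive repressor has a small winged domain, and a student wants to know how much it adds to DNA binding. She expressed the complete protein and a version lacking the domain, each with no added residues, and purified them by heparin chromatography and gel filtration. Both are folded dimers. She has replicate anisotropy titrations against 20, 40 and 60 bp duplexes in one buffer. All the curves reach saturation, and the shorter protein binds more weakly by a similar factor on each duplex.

Most people would first divide the truncated protein's dissociation constant by that of the complete protein. Following where the numbers come from shows that this is right here.

With DNA well below KD, the fraction bound at protein concentration P is P/(KD + P). Binding free energy is proportional to ln KD, so the energy lost on deletion is proportional to ln R, where R = KD(truncated)/KD(full-length).

A tag would add its own energy term to each protein. Those terms can be unequal, for example when the tag covers a secondary DNA contact on which only the truncation depends. The comparison would then need repeating with the tag removed or moved. These proteins carry no added residues, so there is no such term and no tag control to make. The three duplexes also agree, so probe length is not deciding the answer over this range.

Fit each curve, calculate R at each length, and report it with its replicate error. Because binding weakens but survives, conclude that the winged domain contributes to DNA binding by that factor.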